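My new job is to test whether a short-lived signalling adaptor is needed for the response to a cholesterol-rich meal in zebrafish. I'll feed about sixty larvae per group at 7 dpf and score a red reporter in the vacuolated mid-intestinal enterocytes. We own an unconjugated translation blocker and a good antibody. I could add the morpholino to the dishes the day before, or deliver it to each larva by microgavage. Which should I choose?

Leftover protein is the obvious worry with a late knockdown, but this adaptor turns over quickly, so the existing pool should drain once translation falls.

What I need to think about is whether cells that already feed by engulfing liquid need any help with delivery. My instinct says that a large, poorly permeant molecule either stays outside or ends up stuck in vesicles. But inefficient escape isn't the same as no escape, and a cell that takes in material hour after hour can accumulate a working dose.

The enterocytes I'm scoring are exactly that kind, and the larvae will bring the oligo to them by swallowing. Gavage would put it in the same lumen, facing the same membranes. I'd be anaesthetising and intubating every fish, and risking injury to the tissue I want to study, because I had underrated what they do unaided.

I'll use the dishes. Plain morpholino in the water knocks genes down in these cells, incompletely but enough to alter a response. Larvae go into 20 µM at 6 dpf, get their meal 24 hours later, and stay in oligo to the end. Siblings get a matched control, and I'll bracket 20 µM in a dose series. I'll score only the uptake segment, making no claim about the anterior gut, and stain for the adaptor there to see how far it falls.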